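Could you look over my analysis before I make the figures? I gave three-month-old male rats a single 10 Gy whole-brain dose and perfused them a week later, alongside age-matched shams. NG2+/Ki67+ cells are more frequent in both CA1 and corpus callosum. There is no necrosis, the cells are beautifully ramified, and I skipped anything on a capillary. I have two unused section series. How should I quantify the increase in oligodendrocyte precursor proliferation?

Hold the figures until you have excluded Iba1+ cells. In rats like yours, expect around eight times the usual number of dividing microglia. They can be NG2+ and ramified without any visible lesion, so your criteria admit them. Skipping capillaries only deals with pericytes.

1. Use one series from both groups for Ki67/NG2/Iba1 triple labeling.
2. Collect confocal stacks at about 0.5 µm spacing. Accept a marker only when it surrounds the Ki67+ nucleus, since NG2+ processes often touch microglia.
3. Assign every Iba1+ cell to microglia or macrophages, whatever its NG2 signal. Nonvascular NG2+/Iba1− cells are your presumptive precursors.
4. Stain the other series for NG2, Iba1 and PDGFRα. Almost all NG2+/Iba1− cells should be PDGFRα+.
5. Plot both dividing populations per cubic millimeter for each region.

A precursor response will probably remain, though it may shrink. CA1 may need the larger correction because dividing precursors are about ten times scarcer in gray matter at baseline. That is an inference, so check the overlap in each region.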